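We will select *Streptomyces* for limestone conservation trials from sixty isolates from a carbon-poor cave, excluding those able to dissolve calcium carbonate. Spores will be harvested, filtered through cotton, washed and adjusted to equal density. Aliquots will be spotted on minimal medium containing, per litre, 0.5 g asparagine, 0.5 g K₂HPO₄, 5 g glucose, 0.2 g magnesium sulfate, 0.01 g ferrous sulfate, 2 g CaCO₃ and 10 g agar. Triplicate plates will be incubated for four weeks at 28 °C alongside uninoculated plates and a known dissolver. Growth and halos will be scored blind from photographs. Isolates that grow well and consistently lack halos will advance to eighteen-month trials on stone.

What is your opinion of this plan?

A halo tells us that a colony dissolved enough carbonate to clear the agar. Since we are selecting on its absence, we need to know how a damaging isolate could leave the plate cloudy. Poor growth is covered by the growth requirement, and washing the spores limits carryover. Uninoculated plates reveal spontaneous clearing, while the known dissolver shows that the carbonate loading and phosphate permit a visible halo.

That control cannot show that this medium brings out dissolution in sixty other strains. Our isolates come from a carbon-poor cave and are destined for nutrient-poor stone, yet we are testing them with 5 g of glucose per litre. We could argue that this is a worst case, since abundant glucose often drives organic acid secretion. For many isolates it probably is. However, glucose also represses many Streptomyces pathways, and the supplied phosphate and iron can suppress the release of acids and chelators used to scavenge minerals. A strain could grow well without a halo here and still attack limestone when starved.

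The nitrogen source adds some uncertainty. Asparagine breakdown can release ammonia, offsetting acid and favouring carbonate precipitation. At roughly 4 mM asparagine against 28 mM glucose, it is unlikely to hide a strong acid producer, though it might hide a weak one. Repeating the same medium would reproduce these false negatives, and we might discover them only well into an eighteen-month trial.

Which second plate would expose them? The clearest difference between our agar and the stone is the sugar, so that is the factor to test. Switching to a peptide-based medium, even a dilute one, would change several things at once, and ammonia from its amino acids could keep the plates cloudy. Removing glucose from the existing base asks the question directly. The asparagine still supplies a little carbon for thin growth, and although it may release some ammonia, any halo appearing only without sugar would identify a dissolver that our present screen passes.

I would therefore spot all sixty isolates on the same minimal CaCO₃ agar both without glucose and with the planned 5 g per litre, for four weeks at 28 °C. Only those that grow, even thinly, and clear neither plate should advance. We cannot predict how many glucose would conceal, but the extra plates cost little beside eighteen months on stone.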